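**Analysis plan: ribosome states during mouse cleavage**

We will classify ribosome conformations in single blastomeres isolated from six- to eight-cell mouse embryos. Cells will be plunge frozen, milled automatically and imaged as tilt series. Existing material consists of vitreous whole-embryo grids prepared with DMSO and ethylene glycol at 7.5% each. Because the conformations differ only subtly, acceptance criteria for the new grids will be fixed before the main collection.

We will accept the lowest cryoprotectant concentration that reproducibly produces vitreous lamellae. Absence of crystals is insufficient by itself, because overdosed cells also pass while losing the contrast needed for alignment.

The expected choice is 2.33% of each agent, roughly one third of the whole-embryo level. We will flank it with 1.75%, which should vitrify incompletely, and 3.5%.

Since the benefit attributable to dose alone is unquantified, we will compare contrast at equal thickness and defocus. We will also fit 1/d² against ln N (resolution d, particle count N), whose slope is 2/B. A smaller B indicates better data.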